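How much does a normal appearance prove? In mice, an adhesion protein altered at two residues to resist cutting can be plentiful, correctly placed and properly paired. The animals nevertheless resemble those lacking it altogether, possibly because its structure is damaged or because some cutting is necessary.

Likewise, a Pseudomonas colony that clears milk agar looks able to feed itself on protein. But the halo mainly reports one enzyme, and growth needs a second, which some mutants borrow from their neighbours. Both inspections stop short of the requirement that fails.

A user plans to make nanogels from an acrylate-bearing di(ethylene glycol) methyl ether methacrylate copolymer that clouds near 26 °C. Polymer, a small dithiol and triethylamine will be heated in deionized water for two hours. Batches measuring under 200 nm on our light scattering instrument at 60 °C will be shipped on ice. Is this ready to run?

The size limit is this plan's halo. It confirms collapse, while surviving the journey requires bonds between chains, so it could approve batches that arrive as dissolved polymer. A closely related oligo(ethylene glycol) methacrylate copolymer does dissolve on cooling after this treatment, probably because its collapsing chains leave the reagents outside. That evidence covers one material, so for yours it is a suspicion, which a cooling run will settle.

We recommend changing the preparation before you book. Dissolve the polymer at about 0.5 mg/mL in THF, together with dithiol at one thiol per acrylate and catalytic triethylamine. Without delay, drip it into three volumes of deionized water at 70 °C, stirring hard in a vented vessel in the hood, and keep it hot for two hours. Then ask us for size and intensity while hot, at 5 °C and after reheating. Ship only batches whose particles swell in the cold and contract again.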